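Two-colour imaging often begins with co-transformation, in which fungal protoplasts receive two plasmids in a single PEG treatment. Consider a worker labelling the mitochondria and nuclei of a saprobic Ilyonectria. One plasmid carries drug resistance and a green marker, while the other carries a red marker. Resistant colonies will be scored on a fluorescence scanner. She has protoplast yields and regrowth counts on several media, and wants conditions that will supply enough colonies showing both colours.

Adjusting the plasmid ratio achieves little if hardly any cells are transformed. The first variable to settle is the sugar shared by the suspension buffer and PEG solution. Although often regarded as interchangeable osmotic supports, sugars at equal molarity can differ more than tenfold in transformant yield. Regrowth is an unreliable guide, since sucrose may excel there and still yield almost no transformants.

For Ilyonectria, the starting buffer is 200 g/L mannitol, 50 mM CaCl₂ and 50 mM Tris-HCl, pH 8.0, with 40% PEG4000 prepared in it. The mannitol approaches saturation and must be warmed and watched for crystals.

Using the selectable plasmid, the worker tests mannitol, sorbitol and sucrose at each of 20%, 40% and 60% PEG. A full cross is necessary because an error in either factor masks the other. Triplicate reactions share the same protoplast batch, DNA dose and agar, and the greatest transformant count determines the conditions for co-transformation.

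Support for mannitol remains limited, and in other genera it is simply one candidate to test.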